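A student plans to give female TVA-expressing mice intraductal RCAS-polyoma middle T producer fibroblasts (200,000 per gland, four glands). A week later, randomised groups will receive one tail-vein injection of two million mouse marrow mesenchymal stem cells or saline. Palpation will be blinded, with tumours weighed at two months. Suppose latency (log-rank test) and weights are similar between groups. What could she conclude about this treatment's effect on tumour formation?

You might wonder whether one injection supplies enough cells for long enough. Expectations that mesenchymal stem cells promote tumours come largely from co-implantation, where they sit beside cancer cells in large numbers from the start. Intravenous cells lack that guaranteed contact, since most lodge in the lungs and disappear within days. However, two million is already a large intravenous dose for a mouse, and brief exposure is part of the treatment she is testing. It would undermine a claim about sustained stem cell contact, but it doesn't bias her comparison of this injection with saline.

Latency measurements also rely on tumours developing slowly enough for a shift to show. Polyoma middle T is a strong driver, and palpable tumours can appear within a few weeks. By day seven, infection and initial transformation will largely have happened, so she is testing the outgrowth of early lesions. An acceleration of a day or two could escape palpation, but a substantial delay should show, and a large, lasting change in growth should alter final weights.

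She can reasonably conclude that a single intravenous dose of two million cells, given a week after induction, did not detectably change tumour appearance or two-month burden in this model. The confidence intervals for the hazard ratio and weight difference will show how large an effect she has excluded. That conclusion does not extend to initial transformation, repeated dosing or more weakly driven tumours, and it does not establish whether the cells reached the glands.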